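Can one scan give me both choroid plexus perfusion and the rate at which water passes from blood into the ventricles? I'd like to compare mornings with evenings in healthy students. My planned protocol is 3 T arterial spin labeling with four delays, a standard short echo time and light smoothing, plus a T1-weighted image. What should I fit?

You can get perfusion. At each delay, fit the difference signal to gray matter, white matter and cerebrospinal fluid (CSF) fractions in 5 × 5 in-plane neighborhoods, counting plexus as gray matter, and quantify from that coefficient. Leaving CSF out credits ventricular signal to tissue. Putting it in lowers estimates near fluid, changing plexus values around 30% and cortical values around 10%.

The CSF coefficient won't give you exchange, because it peaks well ahead of true CSF signal. For that, add a longer acquisition with echo times of about 1.3–1.8 s.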